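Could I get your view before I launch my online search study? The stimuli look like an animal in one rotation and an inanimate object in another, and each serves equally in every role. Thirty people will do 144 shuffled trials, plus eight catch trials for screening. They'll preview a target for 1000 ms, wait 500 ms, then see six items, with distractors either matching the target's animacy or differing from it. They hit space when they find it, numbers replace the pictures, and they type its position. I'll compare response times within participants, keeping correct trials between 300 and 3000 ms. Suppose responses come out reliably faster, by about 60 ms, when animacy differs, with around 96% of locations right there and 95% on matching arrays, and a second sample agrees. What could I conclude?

Because the pictures vanish at the keypress, people need to have located the target before pressing, or they're guessing among six positions. Could they simply be pressing sooner on mixed arrays and accepting more mistakes? That should lower their accuracy, yet it's 96% there against 95% on matching arrays, so a trade of accuracy for speed doesn't explain the 60 ms. Each picture also serves in every role, so the gain isn't down to some pictures being easier targets.

I'd conclude that, with these stimuli, people find a target more efficiently when its animacy differs from the distractors', by about 60 ms, and that the advantage replicates. Go ahead and launch.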